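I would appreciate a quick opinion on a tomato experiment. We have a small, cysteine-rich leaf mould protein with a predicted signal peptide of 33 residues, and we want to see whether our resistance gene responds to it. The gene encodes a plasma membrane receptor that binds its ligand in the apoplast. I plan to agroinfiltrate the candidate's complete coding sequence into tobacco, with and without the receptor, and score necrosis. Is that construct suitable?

Yes, go ahead. A series of staggered truncations is useful when the receptor is intracellular. There, you remove the signal peptide to keep the effector inside, and an overlong prediction can cost you residues needed for recognition.

Your receptor meets its ligand in the apoplast, so the candidate needs to be secreted. Keep the signal peptide and let the plant process it, which leaves you no boundary to choose. Run your planned comparison beside a known recognised pair, and take reproducible necrosis that requires the receptor as evidence of recognition.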